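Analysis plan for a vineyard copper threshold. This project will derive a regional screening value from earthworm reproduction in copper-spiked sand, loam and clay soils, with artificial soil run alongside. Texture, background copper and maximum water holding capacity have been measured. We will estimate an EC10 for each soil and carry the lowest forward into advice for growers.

Only tests run at matched matric potential will inform the threshold. Conventional wetting to 40–60% of capacity could leave the clay's water so tightly bound that drought distorts its EC10. We will therefore measure retention curves, locate the potential of artificial soil at 55% of capacity (approximately −40 hPa), and water every soil to its corresponding content. Field soils will probably require 65–80% of capacity, which we will accept and report. Support for this setting is limited, so reproduction in unspiked controls will be compared before any EC10 is selected.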